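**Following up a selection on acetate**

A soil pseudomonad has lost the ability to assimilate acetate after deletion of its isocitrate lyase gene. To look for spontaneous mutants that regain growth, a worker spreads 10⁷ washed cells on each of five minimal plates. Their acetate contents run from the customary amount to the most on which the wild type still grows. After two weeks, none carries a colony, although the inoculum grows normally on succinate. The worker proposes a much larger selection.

Before enlarging a selection, consider whether a suppressor could have grown on the plates at all. A substitute pathway is often inefficient and may need several times the substrate in a standard recipe. When only that recipe has been tried, raising the concentration comes first. Here, however, the plates already reach the organism's limit of tolerance. There is no useful higher concentration left to try, and increasing the cell number is the correct next step.

Grow several independent cultures on succinate, wash them, and determine viable counts. Spread a total of 10⁹ to 10¹⁰ cells over plates covering the same acetate range, with wild-type controls. Protect the plates from drying, incubate for two weeks, and restreak any colonies on the medium that produced them. If none appears, serial evolution with acetate and a limiting amount of succinate is reasonable.

Report a negative result together with the concentrations, cell numbers and incubation time. It cannot distinguish very rare mutations from the absence of any enzyme able to do the job.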